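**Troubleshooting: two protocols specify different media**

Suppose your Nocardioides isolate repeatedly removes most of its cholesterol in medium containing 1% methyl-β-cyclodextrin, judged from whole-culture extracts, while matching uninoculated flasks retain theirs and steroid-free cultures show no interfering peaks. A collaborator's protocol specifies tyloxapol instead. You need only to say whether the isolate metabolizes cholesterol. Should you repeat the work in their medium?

**Assessment:** No repeat is needed. Switching carriers matters when an aerobic actinobacterium tests negative, because some strains act on cholesterol only with a particular one. Here the first medium already gives repeatable loss against proper controls, and the extraction accounts for undissolved and cell-bound material. Even a failure in tyloxapol would leave that finding intact.

**Action:** Keep your present protocol. Report that the isolate metabolizes cholesterol in the presence of 1% methyl-β-cyclodextrin, and send your collaborator the recipe and control values with that conclusion.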